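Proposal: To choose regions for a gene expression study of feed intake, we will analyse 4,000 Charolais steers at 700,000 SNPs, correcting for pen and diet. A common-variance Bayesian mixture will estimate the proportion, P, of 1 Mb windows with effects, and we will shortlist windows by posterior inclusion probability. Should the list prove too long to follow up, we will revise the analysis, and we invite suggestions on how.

Review: The bar for selection is itself being learned here, from data with far fewer cases than variables. If large groups of variables can fit noise, as they probably can, false selections lower the bar and invite more.

In this design P sets that bar. With 175 SNPs per steer it may climb towards one, lifting every window's inclusion probability and sending you after regions with no effect. Window-specific variances might seem to cure this, but P would remain close to whatever you initialised it at, making the list's length largely your own choice.

Please specify that P will be estimated on an evenly thinned panel and fixed for the dense analysis, preferably from the outset. Use about 50,000 SNPs, a common variance, ten expected SNPs per included window, and chains from 0.04 and 0.4. The two stages have only been tested separately, in simulations, so include a recovery test on your genotypes. Then run all SNPs at the pilot mean, with two expected per included window and a revised variance prior, and favour windows that stay shortlisted at both of the pilot's credible limits.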